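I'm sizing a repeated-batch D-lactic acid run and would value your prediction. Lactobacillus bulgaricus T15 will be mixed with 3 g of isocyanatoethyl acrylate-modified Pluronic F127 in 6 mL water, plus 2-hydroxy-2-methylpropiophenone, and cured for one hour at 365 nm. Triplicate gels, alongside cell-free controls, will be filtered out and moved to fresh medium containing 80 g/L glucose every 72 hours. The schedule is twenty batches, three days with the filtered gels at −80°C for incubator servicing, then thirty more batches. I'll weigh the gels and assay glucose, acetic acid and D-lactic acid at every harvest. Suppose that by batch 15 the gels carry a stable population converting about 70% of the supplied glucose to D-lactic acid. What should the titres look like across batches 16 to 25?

Seventy percent of 80 g/L gives a baseline of about 56 g/L. Any injury from the photoinitiator, UV or residual acrylate is already reflected in your batch 15 population, so the new step is the freeze after batch 20.

Cooling disassembles F127 micelles, which would liquefy an ordinary Pluronic gel. Yours is covalently crosslinked, however, and filtering leaves little free liquid to swell it. Ice could cause cracks, but a network cast at about one-third polymer should tolerate one cycle, and even broken pieces will keep working if the filter retains them.

Cell death is more plausible. L. bulgaricus is fairly sensitive to freezing, and the gels retain spent medium whose acid concentrates as ice forms. Against that, the poly(ethylene oxide) chains bind water and limit ice growth, and survivors can regrow in place. Even a 90% kill takes only three to four doublings to replace, roughly half a day to a day including lag. That would slow early production much more than it would lower a 72-hour titre. A lasting drop would require nearly complete killing or substantial gel loss, and neither seems likely.

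I would plan on about 56 g/L across batches 16 to 25, with perhaps a small dip in batch 21 and a return to the plateau by batch 22. Drain the gels well, thaw them promptly in warm medium, and weigh them at a consistent temperature, since F127 swelling varies with temperature.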